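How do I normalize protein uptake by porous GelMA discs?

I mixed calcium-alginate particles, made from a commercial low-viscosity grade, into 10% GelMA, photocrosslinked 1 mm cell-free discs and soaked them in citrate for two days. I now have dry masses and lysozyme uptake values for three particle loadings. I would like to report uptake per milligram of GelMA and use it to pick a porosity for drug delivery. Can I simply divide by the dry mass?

Best answer: Not yet, because leftover alginate could distort both mass and uptake. Citrate removes calcium, but long chains can stay trapped in GelMA for days, and even low-viscosity grades can be about 170 kDa. Remake the particles from alginate shortened to about 16 kDa: stir a covered 20 mg/mL solution at 80 °C for three days, dialyze at 3.5 kDa and freeze-dry. Leach the discs for 48 hours at 37 °C in 55 mM citrate in PBS. Results vary between labs, so confirm that fluorescein-labeled alginate leaves your disc centers before normalizing.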